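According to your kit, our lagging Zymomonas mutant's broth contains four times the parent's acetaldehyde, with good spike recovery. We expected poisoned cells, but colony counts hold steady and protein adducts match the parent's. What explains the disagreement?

The results needn't disagree: acetaldehyde can be four times higher without killing cells or measurably increasing protein adducts. The assay measures what is in the broth, which alone doesn't establish buildup inside cells, while colony counts show which cells can recover on a plate, so living but slowed cells fit all three observations.

There are three explanations worth separating:

- Most likely, acetaldehyde is a symptom of altered metabolism. Zymomonas accumulates it when alcohol dehydrogenase is limiting or respiration takes the NADH needed to make ethanol. Compare ethanol yield and alcohol dehydrogenase activity, and try anaerobic growth. If acetaldehyde falls but the lag remains, look elsewhere for the cause.
- It may be inhibiting growth reversibly. That would leave counts steady, and adduct assays can miss reversible adducts unless samples are stabilized by reduction. Less oxygen or a larger inoculum should help, and washed cells should recover in fresh medium.
- Sampling may exaggerate the difference. Good spike recovery argues against matrix suppression, but doesn't cover evaporation before the assay or differences in growth phase. Acetaldehyde boils at about 20 °C, so use chilled, nearly full, sealed vials and compare at matched density.

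The quickest deciding experiment is to bring the parent up to the mutant's measured concentration, with untreated, half and double doses alongside. Use triplicate sealed tubes with equal headspace, pipette the acetaldehyde with cold tips, and follow both OD and colony counts. Measure the concentration again at the end, because the parent may simply convert it to ethanol. The absolute level matters more than the fold change, since four times a small amount can be harmless.

If the parent lags without dying, reversible inhibition is a good explanation. If it grows normally under sustained exposure, and lowering acetaldehyde doesn't help the mutant, treat it as a marker and move on to complementing the mutation and measuring the NADH/NAD ratio.

If the lag remains unexplained, the mutant might be losing metabolites while its internal acetaldehyde stays normal, which would also fit your counts and adducts. That is a long shot, since acetaldehyde already crosses membranes readily. To check, look for other intermediates in the broth and compare both strains' internal acetaldehyde during the lag, using dense cultures, derivatizing pellets immediately and correcting for trapped medium.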